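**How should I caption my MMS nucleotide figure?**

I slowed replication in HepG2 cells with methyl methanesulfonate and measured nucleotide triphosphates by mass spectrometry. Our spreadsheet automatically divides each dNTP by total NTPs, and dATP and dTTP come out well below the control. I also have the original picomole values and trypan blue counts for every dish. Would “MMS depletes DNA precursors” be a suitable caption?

**Best answer:** That caption could report a depletion that never happened. MMS can roughly double or triple NTPs, and doubling the denominator halves your ratio even when a dNTP is unchanged.

Divide summed NTPs by your dye-excluding cell counts. Keep the ratios only if that value holds steady. Otherwise, plot each dNTP in picomoles per million intact cells. When replication slows and ribonucleotide reductase keeps working, some pools may actually grow. Which ones do so differs among reports, so inspect all four in your own cells before choosing a caption.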